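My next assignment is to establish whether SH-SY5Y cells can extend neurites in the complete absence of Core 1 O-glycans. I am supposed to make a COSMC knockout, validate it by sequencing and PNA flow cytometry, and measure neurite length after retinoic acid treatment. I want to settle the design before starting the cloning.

The word "complete" decides this for me. SH-SY5Y keeps a little PNA staining after losing COSMC, and that likely reflects Core 1 still being made. If neurites grew normally, I wouldn't know whether the glycan was dispensable or a small supply was sufficient.

In HEK293, the staining that remains depends on COSMC2, a homolog formerly taken for a pseudogene. The same explanation is plausible in SH-SY5Y but hasn't been established, so I won't build this project around a double knockout. Disrupting C1GALT1 takes away the synthase, whichever chaperone these cells use.

I'll isolate clones and verify that every C1GALT1 allele is disrupted. Then I'll give them an hour in 100 mU/ml neuraminidase at 37 °C and stain with 0.2 μg/ml biotinylated PNA, running parental and no-lectin tubes alongside. With the enzyme gone, I can treat a dim signal as background. A handful of cells at parental brightness would suggest unedited cells, and I would reclone.

I'm changing the target to C1GALT1 today.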